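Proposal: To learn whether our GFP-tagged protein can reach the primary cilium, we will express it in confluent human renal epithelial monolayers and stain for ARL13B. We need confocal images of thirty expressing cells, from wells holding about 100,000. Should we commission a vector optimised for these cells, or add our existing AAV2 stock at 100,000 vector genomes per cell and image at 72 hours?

Review: The second option relies on a general-purpose carrier, and such carriers can miss most cells of a specialised type. That will probably happen here. AAV2 labels roughly a tenth of these cells, whereas AAV6 labels nearly all and is the right starting point for broad coverage.

Low efficiency does harm when the answer depends on the fraction reached. This question is answered within individual cells, and even one percent would supply a thousand candidates per well. The dark neighbours cannot change whether the tag appears in a green cell's cilium. Use the AAV2 stock at the proposed dose, and collect the thirty images at 72 hours.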